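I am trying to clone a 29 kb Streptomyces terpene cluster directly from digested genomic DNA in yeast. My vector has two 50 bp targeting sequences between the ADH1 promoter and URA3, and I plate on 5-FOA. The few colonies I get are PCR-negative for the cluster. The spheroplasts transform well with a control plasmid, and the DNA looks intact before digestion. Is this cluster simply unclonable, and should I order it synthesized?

Calling it unclonable would blame the cluster for what may be a vector problem. Hooks of 50 bp sometimes yield nothing, probably through poor recombination. You cannot lengthen them much in place, because only about 130 bp fits between promoter and URA3, and abandoning 5-FOA gives mostly empty plasmid.

Instead, move the homology outside the cassette. In a cassette-free backbone, assemble a 1 kb left arm, the ADH1 promoter, a short linker with a unique PmeI site, URA3, and a 1 kb right arm. Take both arms from within your restriction fragment, in their genomic order and orientation, and leave the outer genes' promoters whole.

Cut with PmeI. Vector that rejoins expresses URA3 and kills its host on 5-FOA, while recombination at the recessed arms swaps the cassette for your cluster.

Use 0.1–0.2 µg vector with 2–4 µg digest, selecting for the backbone marker on 1 mg/ml 5-FOA. Check both ends and the middle by PCR, then digest the recovered plasmids. This design has a short track record, but trying it costs only a few PCRs.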